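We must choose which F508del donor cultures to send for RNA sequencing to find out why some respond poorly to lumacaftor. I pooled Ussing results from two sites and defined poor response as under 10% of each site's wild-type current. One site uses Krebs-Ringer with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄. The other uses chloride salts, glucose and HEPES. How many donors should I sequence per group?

Fix the groups before choosing their size. Your second site's saline lacks phosphate, which can cut lumacaftor-rescued airway current by more than half while sparing wild-type. Local normalization therefore leaves the bias intact, and some poor responders may be misclassified.

Retest that site's donors, with vehicle and wild-type controls, using the first site's phosphate-containing Ringer in both baths. Keep apical sodium, which the effect requires. Reclassify from 100 × I(corrected)/I(wild-type), using CFTRinh-172-sensitive currents. Too little is known to justify a conversion factor. Then size the sequencing experiment around the new groups.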